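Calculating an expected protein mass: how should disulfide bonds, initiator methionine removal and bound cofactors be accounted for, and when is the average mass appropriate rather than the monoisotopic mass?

Start with the sequence actually expressed, including tags and any residues left after cleavage, and sum the residue masses plus one water per chain. ExPASy ProtParam gives this as an average mass with cysteines reduced. Then subtract 2.016 Da per disulfide, including those between chains. Secreted proteins usually have them, whereas cytoplasmic ones usually don't.

Removing the initiator methionine subtracts 131.20 Da (131.040 monoisotopic). Expect this when the next residue is Gly, Ala, Ser, Cys, Pro, Thr or Val, although it can be incomplete, so calculate both forms. It is irrelevant if you have cleaved off an N-terminal tag or signal peptide. In eukaryotic hosts, also allow for N-terminal acetylation, which adds 42.04 Da (42.011 monoisotopic).

For cofactors, it depends on the attachment. Noncovalent ones, including most metals, flavins and haem b, generally fall off in acidic organic solvent, so use the apo mass. Include them for native MS, subtracting about two hydrogens per divalent metal. Covalent cofactors count either way, less any atoms lost on attachment: biotin adds 226.3 Da and haem c about 616.5 Da.

Use the average mass whenever isotopes are unresolved, which covers quadrupole data and most larger proteins. Use monoisotopic for peptides, or for isotopically resolved proteins when the software fits the pattern and reports that value. Above roughly 10 to 15 kDa the monoisotopic peak is rarely visible, so fitting errors of 1 Da are common, and comparing against a simulated pattern is safer. The two masses differ by about 0.6 Da per kDa, so check which your software reports, and whether it is neutral or protonated.

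In practice, I list the plausible forms before looking at the data. For His-tagged proteins from E. coli, include gluconoylation at 178 Da heavier. If a disulfide assignment matters, rerun after reducing with 10 mM DTT near pH 8 for 30 minutes in denaturant, since a paired shift is more convincing than one absolute mass.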